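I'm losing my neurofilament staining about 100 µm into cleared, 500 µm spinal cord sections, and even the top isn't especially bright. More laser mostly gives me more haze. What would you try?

My best bet is that the antibody is being used up near the surface. Neurofilament is very abundant in cord, and the modest signal on top fits with too little antibody.

To check, cut across a stained section and image the cut face. A stained rim around a dark core means a labelling problem, while even staining points to the optics.

- For a dark core, try three to five times more primary, often around 1:100 to 1:200, in 1 ml per section. Allow four to five days rocking at room temperature or 37 °C with 0.5% Triton and azide, refreshing halfway. Give the secondary three days at about 1:250, since it can run out too.
- If white matter stains worst or looks milky, myelin is probably blocking both antibody and light. Extend delipidation, and limit post-fixation to overnight next time.
- If the cut face is even, suspect refractive index mismatch. Equilibrate overnight in fresh clearing medium, use an objective suited to its index, and adjust any correction collar at depth.

I'd also switch to an Alexa 647 secondary, because much of that haze is probably autofluorescence and scatter, which both fall in the far red. If you use Alexa 488 or a rhodamine in RIMS, the medium's iohexol (Histodenz) can also dim the dye, though that wouldn't explain the loss with depth. In that case, compare surface brightness in a lower-iohexol medium such as OPTIClear at identical settings.

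Run a 50 µm section alongside. If that is dim even in PBS, change the antibody or try antigen retrieval. If only thick sections keep failing, cut at 200 µm and stain them free-floating.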